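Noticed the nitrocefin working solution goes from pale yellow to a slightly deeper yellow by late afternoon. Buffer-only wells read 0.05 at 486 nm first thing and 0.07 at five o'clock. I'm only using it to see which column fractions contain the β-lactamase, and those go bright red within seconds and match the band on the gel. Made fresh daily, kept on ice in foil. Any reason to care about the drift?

No, that drift doesn't matter for what you're doing. Nitrocefin hydrolyses slowly in aqueous buffer, even cold and dark, and a rise of 0.02 over a working day is ordinary background. Fractions that turn bright red within seconds are far above it, and the gel independently confirms that you're picking the right ones.

Carry on making it fresh and keeping it on ice in foil. If you later want rates for a purification table, run a buffer-only well alongside, subtract its slope, and dilute the enzyme until the trace is linear for the first minute or two.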